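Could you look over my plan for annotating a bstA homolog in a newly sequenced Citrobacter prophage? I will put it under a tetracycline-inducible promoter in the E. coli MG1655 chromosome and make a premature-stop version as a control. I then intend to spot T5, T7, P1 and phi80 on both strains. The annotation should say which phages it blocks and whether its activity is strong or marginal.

Measure multiplication in liquid for all four phages as well as spotting them. BstA induced from the E. coli chromosome frequently gives stronger protection in that assay, so spots alone could earn an effective homolog a label of marginal.

First make sure that expression itself does not retard growth. For T5 and T7, dilute stationary cultures in LB to OD600 0.4. For P1 and phi80, grow cells up to that density, and include 0.2% maltose, 10 mM CaCl2 and 10 mM MgSO4 in tubes and lawns.

After 15 minutes of induction at 37°C, add phage to 0.2 mL of cells to reach 100–1000 PFU/mL. Shake for 2–4 hours at 37°C, or 30°C for phi80. Vortex with 20 μL of chloroform, spin down, and titer the supernatant on susceptible cells without bstA.

Use three biological replicates, and compare recovered phage per input phage with the stop-codon strain. Revise the dose or time if that control shows little multiplication or has reached its ceiling. Annotate each phage's result by assay, and reserve "marginal" for pairs that are weak in both.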